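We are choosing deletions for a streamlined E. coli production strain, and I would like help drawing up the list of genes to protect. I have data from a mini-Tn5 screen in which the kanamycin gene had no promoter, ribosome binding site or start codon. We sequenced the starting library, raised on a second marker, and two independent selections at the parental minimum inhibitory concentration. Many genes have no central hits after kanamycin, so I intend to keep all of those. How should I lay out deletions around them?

A list drawn from those gaps could protect many genes you can safely delete. Growth on kanamycin required a functional fusion, and in-frame fusions can fail across the middle of dispensable genes even at your mild dose. As few as a quarter or so may survive, concentrated at the extreme ends.

This does not happen in every lab's system, and the reason is untested, so check your data before designing anything.

1. Retain sites present in both selections, and assign strand and frame to these and the starting sites.
2. Express each position as distance from the start codon divided by gene length, and bin narrowly near both ends.
3. Divide selected by starting in-frame sites in every bin, plotting known essential and known dispensable genes separately.

A central trough in the dispensable set shows that your gaps can arise from reporter selection. Base the protected list on the starting library and existing knockout data. Central insertions there suggest that disruption is tolerated, however empty the gene looks after kanamycin. Then test each planned deletion in your production medium.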